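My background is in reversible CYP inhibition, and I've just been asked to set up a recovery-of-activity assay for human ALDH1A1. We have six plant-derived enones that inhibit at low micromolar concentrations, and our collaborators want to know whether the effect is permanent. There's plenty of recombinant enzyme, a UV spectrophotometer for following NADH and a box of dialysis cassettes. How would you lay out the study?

I'd preincubate for a short and a long time, test recovery by jump dilution, then confirm by dialysis. Enones can react with the catalytic cysteine, but those adducts may take hours to form and sometimes reverse.

1. Establish a linear assay at 340 nm and 25 °C, starting around 50 to 100 nM enzyme, 1 mM NAD+ and 100 µM propionaldehyde at pH 7.5 to 8. Remove DTT or mercaptoethanol first, since thiols consume enones. TCEP reacts too.
2. Measure IC50 after 0, 15 and 60 minutes of preincubation. As with CYPs, a leftward shift indicates time dependence.
3. Incubate enzyme at 100 times assay concentration with compound at ten times IC50, keeping compound in excess. Sample at 1 hour and, if enzyme and compound survive, about 12 hours, since inhibition can level off long before it becomes permanent. Dilute 100-fold and follow the rate. A rapidly reversible inhibitor should give about 90% activity.
4. Dialyse parallel samples overnight at 4 °C with three buffer changes, then compare activity per milligram. Reassay after a few hours at room temperature, because cold slows adduct reversal.
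5. Carry equally aged DMSO controls throughout, and include enzyme given only the final diluted compound concentration. Run enzyme-free blanks too, as many enones absorb at 340 nm.

Immediate recovery after both preincubations means rapid reversibility, while gradual recovery suggests slow dissociation or a reversible adduct. If recovery falls with longer preincubation, suspect slow inactivation and add time points. Report no recovery as irreversible over the time tested, and use intact protein MS to establish covalency. If the DMSO control loses much activity during dialysis, switch to spin desalting.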